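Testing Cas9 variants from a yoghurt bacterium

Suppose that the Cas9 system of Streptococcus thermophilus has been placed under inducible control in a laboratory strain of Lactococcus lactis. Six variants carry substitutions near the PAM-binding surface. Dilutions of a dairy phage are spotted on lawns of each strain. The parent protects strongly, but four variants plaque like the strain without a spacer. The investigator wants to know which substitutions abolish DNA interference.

Unchanged plaquing cannot settle this, because repeated infection cycles may overwhelm partial defence. Measure plasmid establishment instead. Induce Cas9 and guide before preparing three independent competent batches, including parent and no-spacer strains. Electroporate empty, target and escape-mutant plasmids separately. From colonies per microgram, calculate I = log10(empty/target) and subtract the no-spacer value. Any reproducible reduction that spares the escape plasmid shows activity. Call a variant inactive only if its confidence interval includes zero and excludes, provisionally, 0.5. Evidence for this assay's greater sensitivity is limited, so include a known weakened variant.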